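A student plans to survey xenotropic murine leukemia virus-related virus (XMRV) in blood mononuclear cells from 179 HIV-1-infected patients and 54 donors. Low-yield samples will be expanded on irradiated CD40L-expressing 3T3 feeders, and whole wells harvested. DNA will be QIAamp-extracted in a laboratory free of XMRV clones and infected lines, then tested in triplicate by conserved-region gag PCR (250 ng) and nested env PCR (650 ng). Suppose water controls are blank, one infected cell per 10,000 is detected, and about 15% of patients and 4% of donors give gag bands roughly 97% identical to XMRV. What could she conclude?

She could conclude that some samples contain murine leukemia virus-like DNA, but not that anyone is infected with XMRV. The likeliest source is the feeder cells.

3T3 cells come from mice, whose genomes carry dozens of endogenous proviruses closely related to XMRV. Irradiation stops division but leaves amplifiable DNA, and harvesting whole wells carries it into the extraction. Her assay detects roughly four infected cells in 250 ng, so even one feeder cell could give a band with conserved gag primers. About 97% identity fits these endogenous sequences well. Blank water controls and an XMRV-free laboratory do not help, because the mouse DNA enters with the sample. The excess in patients could simply arise because HIV-infected people more often give low yields and need expansion.

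She should check whether positives track with expansion, run feeder-only wells, and test every extract for mouse IAP elements or mitochondrial DNA. Only positives reproduced in uncultured cells free of mouse DNA, ideally with proviral junctions in human DNA, would support infection.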